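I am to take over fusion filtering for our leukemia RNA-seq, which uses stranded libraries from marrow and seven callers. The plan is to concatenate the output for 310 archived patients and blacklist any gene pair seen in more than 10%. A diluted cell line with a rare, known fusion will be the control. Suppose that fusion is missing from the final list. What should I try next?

Concatenating throws away who said what. Once that is gone, one source repeating a mistake looks exactly like many sources confirming an observation, and the most prolific source decides what seems ordinary.

My sources are the callers, and some can emit a thousand fusions where others emit dozens. If one scatters the control's pair across the archive, the blacklist will swallow it however well it is supported in the control. I might blame the dilution and pay for deeper sequencing, only to have the pair deleted again.

First, then, I'll look for it in the raw output, and split its archive frequency by caller. Several votes in the control, against mostly lone votes from one program in the archive, would point to the table.

The repair is to retain caller identity throughout and require agreement before counting. I'll start with three of seven votes within a sample, for archived and new patients alike, and apply the 10% cutoff to that frequency, provided our commonest driver sits well below it. Where only one caller reports a pair often, I'll discount its vote and review the rest. Then I'll rerun the control, kept out of the table and with no rescue of known pairs. If pooling was responsible, the fusion should return.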